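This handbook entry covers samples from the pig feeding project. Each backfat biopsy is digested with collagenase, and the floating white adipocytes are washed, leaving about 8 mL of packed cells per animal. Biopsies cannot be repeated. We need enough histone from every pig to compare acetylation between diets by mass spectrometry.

1. Homogenize the drained, whole cells directly in 0.33 M sulfuric acid, trying one packed-cell volume. Isolating nuclei first can lose half or more of the histone, and these cells have little cytoplasm to remove.
2. Spin at 250 × g for 10 minutes and discard only the oil, because both pellet and liquid may hold histones.
3. Remix and rotate for 2 hours at 4°C to extract.
4. Clarify at 100,000 × g for an hour, cold, and precipitate the supernatant with 25% trichloroacetic acid.

The evidence is limited to human cells, so immunoblot equal cell equivalents of extract and whole cells to confirm recovery.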